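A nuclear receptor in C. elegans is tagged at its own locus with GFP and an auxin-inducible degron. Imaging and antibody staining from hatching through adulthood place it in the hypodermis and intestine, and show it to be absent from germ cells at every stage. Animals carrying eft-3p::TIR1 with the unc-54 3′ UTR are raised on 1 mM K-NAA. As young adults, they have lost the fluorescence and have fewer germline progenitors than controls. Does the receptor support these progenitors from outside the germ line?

A degron experiment can remove a protein only from cells that contain it. The possible sites of action are therefore the places where the target and active TIR1 overlap during treatment.

For a protein found in both soma and germ line, that overlap can be wider than intended. Although eft-3p::TIR1 was designed to be somatic, prolonged auxin treatment can let it strongly deplete a target in germ cells, probably through weak TIR1 expression there. A germline requirement then looks like a somatic one. Such a protein must be measured in germ cells, and germline-only depletion must be compared with depletion in single somatic tissues. Evidence for this effect is narrow and laboratories report mixed results, so check it by imaging whenever your target is present in germ cells.

This receptor, however, is absent from germ cells throughout treatment. Any TIR1 in those cells has no receptor to destroy, and the ordinary analysis applies.

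1. Raise tagged animals with and without TIR1, each with and without K-NAA. Include untagged driver animals under both conditions.
2. Confirm somatic depletion using identical imaging settings. The fraction remaining is (test − background)/(reference − background), where background comes from untagged driver animals and the reference is the tagged strain without TIR1.
3. Apply the same calculation to untreated driver animals, because TIR1 can cause partial degradation without auxin.
4. Count progenitors blind to treatment in animals matched for developmental stage.
5. Confirm that the reduction requires both the tag and TIR1, and is not produced by K-NAA alone.

With those controls satisfied, conclude that the receptor acts in the soma to support germline progenitors. A germline-only driver is unnecessary for this conclusion. Separate hypodermal and intestinal drivers would be useful only for the further question of which somatic tissue matters.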